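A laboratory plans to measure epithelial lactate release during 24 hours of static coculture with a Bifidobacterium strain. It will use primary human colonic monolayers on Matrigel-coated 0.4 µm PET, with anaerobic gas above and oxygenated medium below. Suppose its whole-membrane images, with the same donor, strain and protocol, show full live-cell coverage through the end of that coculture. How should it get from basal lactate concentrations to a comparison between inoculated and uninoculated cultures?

The telling detail is that coverage stays complete through the end of anaerobic coculture, across the whole membrane, with the intended donor and bacterium. The laboratory can keep its membrane, as the origin of the measurement shows.

Basal lactate accumulates from the living epithelium, together with any bacterial lactate that crosses it. The epithelial contribution is approximately q × A × f × t, where q is net release per unit of living area, A is membrane area, f is the fraction covered by live cells, and t is time. A change in the total therefore cannot be interpreted without knowing f.

Ordinarily, f is the worry in this format. Primary colonic sheets on Matrigel-coated 0.4 µm PET look healthy in air, develop damaged patches under anaerobic gas, and largely die or detach after a day with Lactobacillus rhamnosus GG. That is why the usual starting support is 8 µm PET with an anchored, dried collagen I film. Neither an aerobic image nor a low dead fraction among attached cells would establish f at harvest. Here it has been observed directly under the relevant conditions and equals one, so the ordinary calculation applies.

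1. Grow the cultures with the existing membrane, medium and schedule, since those are the conditions the images cover.
2. Prepare inoculated and bacteria-free monolayers together on that support.
3. Measure basal lactate at the start and at 24 hours, and record the volumes.
4. Calculate the accumulated amount as final concentration times final volume, minus initial concentration times initial volume.
5. Divide by A × t and compare the groups. Report the result as net basal lactate appearance, because Bifidobacterium also makes lactate and concentration alone does not identify the source.

With the sheet intact, no correction for lost cells is needed. The laboratory should proceed on its 0.4 µm PET.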